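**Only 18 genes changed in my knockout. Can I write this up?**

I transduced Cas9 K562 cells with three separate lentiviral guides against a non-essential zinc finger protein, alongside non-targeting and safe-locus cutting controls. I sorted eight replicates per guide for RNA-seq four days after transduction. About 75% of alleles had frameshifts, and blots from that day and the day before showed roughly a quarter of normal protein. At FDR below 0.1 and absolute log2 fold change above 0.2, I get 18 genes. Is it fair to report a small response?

**Best answer**

Yes, provided the routine checks hold.

A short list is suspect when a dividing, edited pool is harvested a week or more after transduction. A broad response on days 3–5 can be gone by about day 7, even with sorting and a non-essential gene, perhaps because functional cells take over or the knockouts adapt. Such a result needs an earlier repeat, around day 4, or day 2 for an essential gene.

You harvested on day 4, and the protein was already depleted on day 3. You therefore have the early sample that such a repeat would supply. Finish the analysis as usual:

1. Compare the two control types. Set aside genes that respond to cutting alone.
2. Plot the fold changes for each guide against those for the others. Real responses should agree, while a change confined to one guide suggests an off-target effect.
3. State your sensitivity. If a fraction f of cells is null and a gene changes r-fold in them, the pool changes about (1 − f + fr)-fold. Allele counts do not give f directly, but even at f = 0.5 a fourfold decrease would appear as a drop of nearly 40%, well beyond your fold change cutoff. Subtle effects could still escape you.
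4. Confirm the shared changes in an independent transduction.
5. Report the harvest day, editing and protein loss with the list. Call the genes responsive, since even early changes can be indirect.

The evidence for fading is narrow, and labs differ on it. If you later extend this work to longer cultures, check it in your cells by comparing those samples with day 4. For now, you can report that depleting this protein produces a small early response in K562 cells under your conditions.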